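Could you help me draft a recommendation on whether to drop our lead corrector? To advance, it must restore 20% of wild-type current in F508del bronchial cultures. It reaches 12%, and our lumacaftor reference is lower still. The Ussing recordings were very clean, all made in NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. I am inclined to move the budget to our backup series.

Hold the decision, because your buffer lacks phosphate. That can hide over half of lumacaftor's rescue while leaving wild-type current intact, so your 12% is probably low too.

Repeat the lead, lumacaftor, vehicle and wild-type groups with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ replacing 4.9 mM KCl on both sides. Keep apical sodium, or phosphate will not help. Recalculate the percentage from CFTRinh-172-sensitive currents, and check which buffer your threshold assumed. Your compound's phosphate dependence is unknown, so base the recommendation on new recordings, with no correction factor.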